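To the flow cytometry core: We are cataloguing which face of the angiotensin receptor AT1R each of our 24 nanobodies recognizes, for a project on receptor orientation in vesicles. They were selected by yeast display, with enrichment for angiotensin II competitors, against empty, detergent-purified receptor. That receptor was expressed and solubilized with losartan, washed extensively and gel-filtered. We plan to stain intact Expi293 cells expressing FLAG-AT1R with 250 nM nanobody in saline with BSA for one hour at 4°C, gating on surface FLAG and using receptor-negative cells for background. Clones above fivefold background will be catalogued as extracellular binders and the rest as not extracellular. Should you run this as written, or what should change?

A positive stain should be easy to interpret. Intact cells at 4°C will neither admit nanobody nor internalize much receptor, FLAG gating establishes surface expression, and receptor-negative cells account for general stickiness. My concern is the negatives, because every failure to bind becomes a claim about location.

Does enrichment for angiotensin II competitors settle the face anyway? It favours extracellular binders, but detergent exposes both sides, and a cytoplasmic binder that stabilizes an inactive state could reduce agonist binding allosterically. Some negatives could therefore be real. Others could be weak extracellular binders that give little occupancy at 250 nM or dissociate during washing, or clones whose epitope is less accessible in a membrane. This stain cannot distinguish those cases.

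I also wonder whether the selection antigen was really empty. Losartan dissociates fairly readily, so extensive washing and gel filtration should have removed most of it. Still, it is lipophilic enough to travel with detergent micelles, and emptiness is inferred from the procedure. Even a small occupied fraction could have enriched nanobodies that recognize the drug-bound receptor, and a clone that caps the pocket over losartan would look like an excellent angiotensin competitor. On drug-free cells, that extracellular binder could stain poorly and be assigned to the wrong side.

I cannot say that this happened, but the error would carry straight into the vesicle orientation work, and covering it takes only a second set of wells. Losartan cannot simply be added everywhere, because it could block clones that need an empty pocket.

I would run it with two changes. Stain every clone both without and with 10 µM losartan, maintained through the washes, and call it extracellular if it exceeds fivefold matched background in either condition. Catalogue the rest as unassigned, rather than not extracellular. Losartan dependence is a modest, unproven risk, but I am confident that a negative stain alone cannot establish the face.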